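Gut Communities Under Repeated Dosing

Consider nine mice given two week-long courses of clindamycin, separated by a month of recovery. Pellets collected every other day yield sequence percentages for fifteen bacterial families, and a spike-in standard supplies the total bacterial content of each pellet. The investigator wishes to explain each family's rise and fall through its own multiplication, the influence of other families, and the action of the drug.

These three contributions correspond to the Lotka-Volterra parameters g, A and B, and percentages do not recover them equally well. With proportions p, load N, dosing indicator u and reference family D,

d log(pᵢ/p_D)/dt = (gᵢ − g_D) + N Σⱼ(Aᵢⱼ − A_Dj)pⱼ + (Bᵢ − B_D)u.

A reader might conclude that ignoring N endangers A and spares g. Yet under large load changes, relative and absolute fits typically match very closely for B, fairly well for A, and sometimes not at all for g. The intercept may absorb the neglected load, although this is unproven. Moreover, proportions sum to one, so a constant can move between a growth rate and its interaction row without altering predictions. The penalty settles that division.

First, and most importantly, define N as each total over the mean of all totals, and take its variance. A value near 1 or beyond means relative growth rates should go uninterpreted. Values far below 1 are reassuring, while much larger ones are uncharted.

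Second, add 0.001 to each proportion and divide by 1.015. Multiply by N for abundances.

Third, select D from the families that never disappear, taking the one whose Δlog p/Δt is least variable. For drug effects, later subtract the coefficient of whichever family is steadiest during dosing.

Fourth, run two ridge regressions. One predicts daily log-ratio change from the previous proportions and u. The other predicts daily log-abundance change from the previous abundances and u. Choose three penalties, one per class, by leaving out entire mice.

Fifth, subtract D's parameters from the absolute estimates and correlate the fits class by class. The supporting evidence is slight, so this local check matters, although agreement does not prove biological truth.

Finally, confirm that predictions for omitted mice beat carrying the starting composition forward. Success supports forecasting, but it does not rescue the growth rates.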